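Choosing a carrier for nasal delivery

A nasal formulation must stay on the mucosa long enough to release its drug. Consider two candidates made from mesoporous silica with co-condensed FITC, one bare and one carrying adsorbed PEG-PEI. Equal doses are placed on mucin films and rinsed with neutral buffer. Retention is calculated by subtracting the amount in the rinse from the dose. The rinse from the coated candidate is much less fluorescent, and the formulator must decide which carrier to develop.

Only one candidate has PEI next to its fluorescein. Although a cationic surface suggests brighter emission, this coating can cut the signal roughly 5- to 20-fold, so a faint rinse may hold plenty of particles. The range is poorly established, so measure the coated-to-bare ratio of blank-subtracted signals at equal silica concentration.

Before choosing, prepare standards from each candidate's dosing suspension in rinse medium. Rock rinses, standards and blanks overnight in 1 M NaOH to dissolve the silica, then read at 490 nm excitation and 520 nm emission. Recalculate retention using concentration = (signal − blank)/slope, with each candidate's own slope.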